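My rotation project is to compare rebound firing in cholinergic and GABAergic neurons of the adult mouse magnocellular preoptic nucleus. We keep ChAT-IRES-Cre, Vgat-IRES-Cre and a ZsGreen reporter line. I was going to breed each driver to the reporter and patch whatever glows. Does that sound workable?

Keep the ChAT cross, which in the basal forebrain is usually nearly pure and about as specific as adult viral labeling. Replace the Vgat cross, because it permanently records developmental Cre activity and can light up most cholinergic neurons too. Instead, inject adult Vgat-IRES-Cre mice with about 30 nl of Cre-dependent fluorophore AAV and patch four weeks afterward.

Outcomes vary by lab and mouse, so stain for ChAT. However you label the cholinergic group, at least 95% of its fluorescent cells should stain. Check the other group with Vgat in situ hybridization.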